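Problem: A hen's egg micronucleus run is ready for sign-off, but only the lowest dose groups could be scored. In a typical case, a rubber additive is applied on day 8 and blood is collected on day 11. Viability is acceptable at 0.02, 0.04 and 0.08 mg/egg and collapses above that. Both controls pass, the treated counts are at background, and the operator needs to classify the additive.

Some genotoxins kill day-8 embryos at doses too small to raise micronuclei, so flat counts with strong toxicity under 1 mg/egg are inconclusive. Retest with one application on day 9, when severalfold more may be tolerated, and keep the day-11 collection. Establish the dose limit afresh, here searching beyond 0.8 mg/egg where solubility permits, and test up to the highest level giving at least 40% viability. Daily dosing on days 8 to 10 is no substitute. Experience with this remedy is limited, so check in range-finding that tolerance actually improves.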